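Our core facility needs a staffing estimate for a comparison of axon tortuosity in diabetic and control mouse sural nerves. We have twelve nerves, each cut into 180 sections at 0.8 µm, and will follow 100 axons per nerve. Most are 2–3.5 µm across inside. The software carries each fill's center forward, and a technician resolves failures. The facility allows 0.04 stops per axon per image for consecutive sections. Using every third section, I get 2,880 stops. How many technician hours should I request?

Base the request on about 8,600 stops, and trace every section. Your estimate applies the rate for consecutive sections to gaps three times as long. In axons below about 4 µm, the carried center misses so much more often across wider gaps that total corrections increase despite the smaller stack.

At full sampling, the budget is 12 × 100 × 180 × 0.04 = 8,640 stops. Multiply that by about 1.35 for every second section, giving roughly 11,700, or by 1.45 for every third, giving roughly 12,500. Your present plan could therefore need over four times the corrections you allowed.

Those factors have limited support and do not measure hours. Have the technician trace a short stretch from each group at all three spacings, using the same representative axons, and record total stops and minutes per correction. Then calculate hours as projected stops × minutes per stop ÷ 60.

Add time for imaging and for inspecting paths, because an unnoticed jump to a neighboring axon can inflate tortuosity.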